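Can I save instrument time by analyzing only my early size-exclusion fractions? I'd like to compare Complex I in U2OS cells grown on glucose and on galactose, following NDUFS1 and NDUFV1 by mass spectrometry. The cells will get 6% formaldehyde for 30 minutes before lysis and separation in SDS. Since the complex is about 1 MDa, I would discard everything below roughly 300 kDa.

You would be discarding most of your signal. Complex I proteins are largely monomeric after U2OS cells are fixed and extracted this way, so they elute late, whatever their state in the cell. The same treatment preserves many other complexes, but assembled mass predicts elution only for a target known to withstand it.

For your comparison, solubilize unfixed cells in a mild detergent and separate them under native conditions. The detergent matters because extraction without it misses most transmembrane proteins. Analyze the full range once, find where the subunits co-elute, and choose your window from that run.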